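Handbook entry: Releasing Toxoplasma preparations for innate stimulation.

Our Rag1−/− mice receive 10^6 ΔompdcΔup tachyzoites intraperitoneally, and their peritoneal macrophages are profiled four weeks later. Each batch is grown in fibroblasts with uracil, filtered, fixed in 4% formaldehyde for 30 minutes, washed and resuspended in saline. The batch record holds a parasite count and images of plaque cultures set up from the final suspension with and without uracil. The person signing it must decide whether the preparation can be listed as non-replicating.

A live auxotroph needs more than this record. Traces of nutrient can support slow multiplication without reversion, and live ΔompdcΔup can kill Rag1−/− mice at this dose. A live stock therefore needs a uracil titration beside a strain the host tolerates, such as cps1-1. These batches, however, are fixed in formaldehyde. Dead parasites cannot use uracil at any concentration, so a titration would add nothing and the ordinary release check is sufficient.

1. Confirm that the fixative was in date and that the parasites were fully dispersed for the whole incubation. The claim that they cannot replicate rests on this treatment.
2. Confirm that the washes were completed. Residual formaldehyde would irritate the peritoneum and could damage the test monolayers.
3. Inspect the positive control, which is an unfixed sample of the same harvest grown with uracil. It must form plaques, because otherwise blank test wells could simply reflect poor culture conditions.
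4. Inspect the wells that received the final suspension. Require intact monolayers with no plaques or growing vacuoles. The supplemented wells matter most, since any survivor would grow there.
5. Reject the batch if any test well shows growth, and repeat the assay if the control failed. Neither outcome demonstrates inactivation.
6. Calculate the injection volume from a count made after the last wash. Parasites are lost during centrifugation, so an earlier count overstates the dose.
7. Sign the batch off as fixed and non-replicating. Proceed with the four-week experiment, using saline controls to account for the injection itself and the welfare checks in the approved protocol.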